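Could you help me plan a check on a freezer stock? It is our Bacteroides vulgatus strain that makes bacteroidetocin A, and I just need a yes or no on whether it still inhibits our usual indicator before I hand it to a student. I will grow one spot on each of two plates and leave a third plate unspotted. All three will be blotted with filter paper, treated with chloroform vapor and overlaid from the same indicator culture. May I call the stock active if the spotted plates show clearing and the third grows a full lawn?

Clearing in an overlay arises when a growing spot leaves behind an inhibitor that stops the indicator from growing after the producer cells have been removed. With bacteroidetocin A, that clearing often takes the form of streaks or patches, sometimes far from the spot. This causes mistakes when several strains share a dish and you have to decide which was responsible. Each of your test plates carries a single strain, you have an identically handled blank, and you only want a yes or no. Your proposed reading is therefore right, whatever shape the clearing takes.

1. Revive the stock anaerobically and check that the culture looks pure. Spot it on the two test plates, and incubate the unspotted plate with them.

2. Once the spots have grown, blot all three plates, using a fresh piece of filter paper for each.

3. Give them the same exposure to chloroform vapor in a fume hood, and air them for the same length of time.

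4. Seed one batch of cooled, molten soft agar with the indicator. Overlay all three plates, let them set, and incubate anaerobically until the lawn develops.

5. Read the unspotted plate first. It should have continuous growth. If it has gaps, correct the handling and repeat the set.

6. Look over the whole of each test plate and record inhibition as present or absent. A halo, a streak and a patch near the rim all count as present. You do not need to measure them.

If the blank is intact and neither test plate clears, hold this stock back and revive another vial. If the blank is intact and the test plates show clearing, record the stock as active and give it to your student.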